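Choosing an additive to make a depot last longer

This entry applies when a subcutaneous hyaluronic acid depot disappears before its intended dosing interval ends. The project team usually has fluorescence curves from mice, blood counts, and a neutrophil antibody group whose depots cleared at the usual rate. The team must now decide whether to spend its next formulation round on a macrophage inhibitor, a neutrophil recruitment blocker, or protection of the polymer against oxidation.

Establish what destroys the depot before choosing. An unchanged curve after depletion tempts teams toward the macrophage inhibitor, but surviving neutrophils may still be supplying enough oxidant. Steps 3 and 4 should carry the decision.

1. Scale each fluorescence curve to an early baseline, and note its half-life and any plateau. A delayed start and a slower decline can both extend depot life.

2. Count targeted lineages in explants early and near the control half-life, including intracellular Ly6G staining. Divide depleted by control counts. Blood can exaggerate local depletion, and even a small residual fraction may sustain breakdown.

3. Compare depots in gp91phox-deficient mice and sex- and background-matched controls. Losing the oxidative burst can nearly halt degradation even when removing most neutrophils does almost nothing.

4. Implant after irradiation and stem cell transplantation, then sample during the plateau and at the first decline. Breakdown that starts as neutrophils return connects the mechanism to those cells.

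5. Run oxidized alginate in irradiated and healthy hosts. Its hydrolysis should be unchanged, which helps exclude a general disturbance of material clearance.

6. Choose the formulation. If steps 3 and 4 implicate functional neutrophils, try protection against oxidation first. A recruitment blocker that lets some cells through may disappoint for the same reason as the antibody. If oxidase loss has no effect, investigate other routes, including enzymes and hydrolysis, with suitable functional tests. With depletion data alone, record the neutrophil role as unresolved and defer choosing a cellular target.

7. State the limits and test the chosen formulation directly against the original. This procedure has a small evidence base, confined to one material at one site. Macrophages may contribute, because both the mutation and irradiation affect them. A program that depends on neutrophil specificity needs neutrophil-restricted deletion or rescue with normal neutrophils.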